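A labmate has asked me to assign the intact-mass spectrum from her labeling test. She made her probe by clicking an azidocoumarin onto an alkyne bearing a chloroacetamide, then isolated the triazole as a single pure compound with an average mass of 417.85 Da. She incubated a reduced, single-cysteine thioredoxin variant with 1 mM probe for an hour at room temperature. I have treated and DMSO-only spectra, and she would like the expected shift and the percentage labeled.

The word azidocoumarin makes me check what actually went into the tube. If the precursor itself were present at millimolar levels, a reactive thiol could attack it without copper. I would then look for a sulfenamide at the azide mass minus 28.01 Da and for sulfur loss at −32.06 Da. But she added purified triazole. The click reaction used up the azide group, and purification removed leftover precursor, so those entries don't belong in this table.

This is ordinary chloroacetamide alkylation. The cysteine displaces chloride, and the net addition is the probe minus hydrogen chloride: 417.85 − 36.46 = +381.39 Da. I'll take the parent mass from the DMSO spectrum, deconvolute both files with identical settings, and integrate the parent and adduct peaks. As usual, I'll glance at +762.78 Da for a second alkylation elsewhere on the protein. If there is only the single adduct, the percentage labeled is 100 × adduct area/(parent area + adduct area). I'll send her that figure, noting that it assumes both forms ionize about equally.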